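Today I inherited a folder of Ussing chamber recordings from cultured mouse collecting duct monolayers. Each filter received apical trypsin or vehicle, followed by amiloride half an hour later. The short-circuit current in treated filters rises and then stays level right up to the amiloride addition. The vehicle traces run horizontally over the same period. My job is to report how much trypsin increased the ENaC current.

I first need to know whether the answer depends on the minute I choose. It would in whole-cell recordings from dissected tubules, where the current tops out after roughly 3–5 minutes of trypsin and then sinks, and where early collecting duct cells gain current on their own. There I would cycle amiloride, read at a preset early time, and subtract the mean normalized value of mock-treated cells.

These filters keep their full response until amiloride arrives, and the vehicle filters do not move. A late reading therefore loses nothing, and there is no spontaneous gain to remove. I can use the ordinary plateau comparison.

For each filter, I'll average a stretch just before trypsin and another on the plateau. I'll subtract the current remaining in amiloride from both, then divide the plateau value by the baseline value. I'll treat the vehicle filters likewise and display them alongside. My report will give the fold change and the absolute increase per square centimeter, described as current activated by trypsin.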